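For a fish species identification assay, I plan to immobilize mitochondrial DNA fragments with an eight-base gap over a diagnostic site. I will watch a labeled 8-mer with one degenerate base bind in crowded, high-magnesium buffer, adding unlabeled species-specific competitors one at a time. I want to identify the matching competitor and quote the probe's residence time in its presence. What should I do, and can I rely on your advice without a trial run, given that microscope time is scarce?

You can rely on the counting rule: the matched competitor gives the fewest localizations, however that drop arises. Use 100–200 nM probe with a threefold competitor excess. You can also rely on the arithmetic for a two-exponential dwell fit, τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are event fractions.

The residence time does need a trial. A probe-only value may be too long, because matched competitor can shorten measured dwells in such gaps without a designed toehold. Evidence is sparse and outcomes differ between labs, so you cannot assume shortening either.

On a known fragment in your buffer, titrate matched and single-mismatch competitors separately, including zero and your working concentration. This also shows where contrast is best. Fit dwells, and measure event frequency separately from localizations. Try shorter exposures to catch brief events, and end without competitor to check for lost sites.

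Identify species from the counts. Quote the probe-only dwell if dwells stay flat, and otherwise quote the apparent dwell at your working concentration.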